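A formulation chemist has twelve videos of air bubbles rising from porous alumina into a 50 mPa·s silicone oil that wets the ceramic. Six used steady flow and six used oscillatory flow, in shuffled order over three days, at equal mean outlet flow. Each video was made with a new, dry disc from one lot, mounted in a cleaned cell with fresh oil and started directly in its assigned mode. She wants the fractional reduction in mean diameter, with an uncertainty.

Write the number-mean diameter from a video as

d = μ(mode) + h + e,

where μ is the true mean for that mode, h is the effect of the disc's earlier use, and e covers disc variation, drift and measurement noise.

The term h matters when a porous diffuser in a viscous, wetting liquid runs steadily after oscillation. Liquid drawn into the pores probably narrows them, making h negative for the controls and hiding part of the reduction. Steady recordings must then come first.

Here, every video begins with an unused, dry disc, so h = 0. Shuffling keeps e from systematically favoring either mode. The average S of the six steady means and the average O of the six oscillatory means therefore estimate their respective μ values, giving

R = 1 − O/S.

Because the groups are independent, ordinary error propagation gives

SE(R) ≈ (O/S) × √[(SE(O)/O)² + (SE(S)/S)²].

Each group's standard error is the standard deviation of its video means divided by √6. She should use all twelve videos and keep randomizing.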